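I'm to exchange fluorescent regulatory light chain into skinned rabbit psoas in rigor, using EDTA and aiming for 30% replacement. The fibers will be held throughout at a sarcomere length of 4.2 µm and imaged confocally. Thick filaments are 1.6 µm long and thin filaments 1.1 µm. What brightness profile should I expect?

I'm sending a protein into an ordered structure and comparing places within it. Whenever some places are harder to enter, they risk looking emptier than they are. At 2.6 µm, rigor exchange can favor the filament center, probably because overlapping thin filaments obstruct the rest. Reports conflict, so at that length I'd check for it.

But that requires part of the thick filament to lie in overlap. My thin filaments will end 2.1 − 1.1 = 1.0 µm from the sarcomere's midline, and the thick filaments reach only 0.8 µm. No heads are in overlap at all.

I'll use the ordinary prediction: even labeling wherever there are heads, with the bare zone and tips softened by optical blur.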